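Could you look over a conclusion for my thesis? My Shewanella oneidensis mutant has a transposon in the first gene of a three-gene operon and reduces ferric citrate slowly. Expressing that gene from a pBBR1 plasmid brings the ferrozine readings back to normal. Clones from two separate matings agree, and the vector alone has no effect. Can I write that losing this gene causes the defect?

First examine the rescued clones themselves. Your plasmid could recombine into the operon and restart downstream genes silenced by the transposon, even in every clone from both matings. Empty vector lacks the homology to do this. How often it happens is unknown.

Measure both downstream transcripts by RT-qPCR in your assay cultures, alongside wild type, mutant and vector control. Test integration by vector-to-chromosome PCR, and repair with primers outside the cloned region. If downstream genes remain silent, your gene suffices for rescue. If expression returns, claim only the operon.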